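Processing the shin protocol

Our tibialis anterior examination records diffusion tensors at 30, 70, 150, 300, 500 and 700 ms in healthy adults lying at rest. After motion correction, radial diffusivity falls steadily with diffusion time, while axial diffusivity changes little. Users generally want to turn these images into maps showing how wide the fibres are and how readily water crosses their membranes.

The common shortcut is to fit the random permeable barrier model with free diffusivity (D0) pinned to axial diffusivity (AD). That probably overshoots by about a tenth, enough to depress diameter substantially and inflate permeability.

1. Start with each subject's whole-muscle mean radial curve, which is quiet enough to fit D0, time scale τ and membrane density ζ together.
2. Calculate the cohort's D0/AD ratio, averaging AD from 70 ms onward. It should approach 0.9, although scanners may differ.
3. Set D0 to this ratio times individual AD, removing the overshoot.
4. Confine τ around the regional results, normally 350–750 ms, to steady the voxel fits.
5. Generate 100 random 1,000-curve dictionaries, with ζ spanning 0.1–3 and independent noise at the measured level. Use the median of each voxel's best matches to limit chance selections, and map diameter as 2√(D0·τ)/ζ.
6. Repeat at D0 ±10%. Crowding at τ's floor suggests excessive D0.
7. Overlay histograms from random parameters, because these also look anatomical.
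8. Compare subjects by diameter only, since permeability largely restates your settings.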